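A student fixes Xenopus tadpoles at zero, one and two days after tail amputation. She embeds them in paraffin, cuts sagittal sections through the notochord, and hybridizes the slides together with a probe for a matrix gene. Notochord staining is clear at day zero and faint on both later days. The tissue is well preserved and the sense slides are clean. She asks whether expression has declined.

Question 1: When can healing create a false decline in notochord staining?

It can do so in whole mounts, where reagents enter a fresh cut easily but struggle once epithelium covers it.

Question 2: Could that explain her slides?

It could not, because she sectioned before hybridizing. Notochord cells lay exposed to the probe at every time point.

Question 3: How should she proceed?

She should keep her standard digestion, washes and development, compare equivalent sections from several animals, and report a qualitative decrease in notochord transcript.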